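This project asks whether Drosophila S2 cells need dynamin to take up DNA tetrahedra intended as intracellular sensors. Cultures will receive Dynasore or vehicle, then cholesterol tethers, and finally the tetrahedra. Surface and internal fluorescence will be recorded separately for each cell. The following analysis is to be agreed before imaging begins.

Dynasore reaches these cells before the tetrahedra attach, so it may reduce binding despite the artificial tether. We therefore anticipate decreases in both compartments, and internal fluorescence alone could exaggerate dynamin's role.

Each background-subtracted signal will be divided by its vehicle value. Only an internal ratio well below the surface ratio will count as evidence of impaired entry. We will confirm this against vehicle cultures given fewer tetrahedra to match surface signal. Since the expectation comes from limited mammalian evidence, we will also measure binding at 4 °C.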